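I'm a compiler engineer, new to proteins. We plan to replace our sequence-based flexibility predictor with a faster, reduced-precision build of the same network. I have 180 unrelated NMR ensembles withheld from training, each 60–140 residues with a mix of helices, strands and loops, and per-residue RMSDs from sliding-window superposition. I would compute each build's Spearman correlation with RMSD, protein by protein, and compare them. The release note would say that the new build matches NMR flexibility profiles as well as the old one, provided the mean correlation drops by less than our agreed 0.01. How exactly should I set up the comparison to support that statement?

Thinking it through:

This is a paired non-inferiority test, so I first ask whether anything about the reference could distort the difference between builds. NMR ensemble spread reflects sparse restraints as well as motion, but both builds face the same target, and the claim is only about matching those profiles. Sliding-window superposition limits artefacts from whole domains moving. Mixed secondary structure over 60 to 140 residues should give enough variation to rank, and unrelated, withheld proteins make leakage and dependence small concerns.

Reduced precision could create tied predictions, but Spearman with average ranks handles those, and any resulting loss is a real property of the build. I see nothing that undermines the design.

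I would freeze the RMSD profiles and residue mapping, then run both builds as they will ship on identical sequences, scoring identical residues. For each protein, I would subtract the old correlation from the new one and average the 180 differences with equal weight. Neighbouring residues are correlated, so the protein is the unit to resample. Drawing 180 differences with replacement ten thousand times gives a 95% bootstrap interval for the mean.

The statement is supported if the lower end of that interval lies above minus 0.01, a rule to fix before looking. A mean inside the margin, or a nonsignificant difference from zero, would not establish that. If the differences had a standard deviation of 0.02, the interval would extend about 0.003 each way, so I expect ample precision for two builds of one network.

I'm confident the comparison can go ahead as planned. If the bound clears, publish the note with both mean correlations, their difference, its interval and the margin.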